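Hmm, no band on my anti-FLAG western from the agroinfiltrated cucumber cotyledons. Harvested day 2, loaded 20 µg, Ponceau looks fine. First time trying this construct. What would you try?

My first bet is that expression is too low to see in crude extract on day 2. I'd repeat with a P19 strain mixed in and harvest on days 2, 3, 4 and 5. Use fully expanded cotyledons about a week old, with the construct at OD600 0.5 and P19 at 0.3, in 10 mM MES pH 5.6, 10 mM MgCl2 and 200 µM acetosyringone. Rest the mix for two to three hours and mark the soaked areas so that you harvest only those.

Before infiltrating, check the plasmid sequence for a start codon, an in-frame tag and, if FLAG is C-terminal, no stop codon before it. Also rerun your extract beside a known FLAG protein, because Ponceau only confirms loading and transfer. If that control is blank, replace the antibodies or ECL reagent.

In the repeat, put your construct into Nicotiana benthamiana too, and a proven GFP or intron-containing GUS vector into cucumber. No reporter signal in cucumber means poor delivery, so try EHA105 or younger seedlings. A band only in benthamiana, with a good cucumber reporter, means the construct works but your protein accumulates poorly in cucumber. No band in either points to the construct, extraction or an unstable protein.

To cover extraction, grind frozen tissue straight into 2x SDS sample buffer, which limits proteolysis and recovers nuclear and membrane proteins that mild buffers leave in the pellet. Heat at 70°C for ten minutes, or 37°C for thirty if it has several membrane spans, and load about 40 µg. If it runs near 55 kDa, Rubisco may be masking it.

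If it's still blank, enrich from about a gram of tissue on anti-FLAG beads, or infiltrate 50 µM MG132 six hours before harvest to test for proteasomal turnover. After that, I'd switch to 3xFLAG or move the tag to the other end, particularly if a signal or transit peptide could be taking it off.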